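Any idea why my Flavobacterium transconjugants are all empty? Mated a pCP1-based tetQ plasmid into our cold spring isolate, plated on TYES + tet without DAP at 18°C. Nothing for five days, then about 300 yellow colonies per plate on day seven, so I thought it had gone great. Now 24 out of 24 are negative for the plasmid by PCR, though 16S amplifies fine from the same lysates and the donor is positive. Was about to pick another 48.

Most likely they are plasmid-free recipients, so hold off on the next 48. Tetracycline on TYES can be very leaky with F. psychrophilum, letting hundreds of recipients through after about a week, and your isolate fits that pattern. Omitting DAP only stops the donor, so the count says nothing about transfer.

The causes I'd consider, in order, are these:

1. The selection is too weak or short-lived, possibly through drug decay. Spot recipient dilutions on fresh TYES with 0, 2.5, 5, 10, 20 and 40 µg/mL tetracycline, including your mating's cell density. Incubate in the dark and use the lowest concentration that stays clear for ten days.
2. The isolate is naturally tolerant or throws resistant mutants. Some Flavobacterium carry tetX or efflux pumps. If the same titration never comes clean, switch markers.
3. The PCR is missing a low-copy plasmid, since 16S and the donor are both easy targets. Dilute lysates tenfold, try a short tetQ amplicon, and spike one with a trace of plasmid to check for inhibition.

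The quickest way to separate these is to restreak eight colonies beside the parent on fresh tetracycline and plain TYES, and run the spiked PCR while you wait. Growth only on plain TYES means escapes. If the parent also grows on tetracycline, your selection is inadequate. If only the picks grow, they are mutants or real transconjugants, and PCR on purified DNA will tell you which.

Fix the selection first. I'd replace the tetQ coding sequence with aac(6′)-aph(2″), keeping its expression signals, and select on 10 µg/mL gentamicin. In F. psychrophilum, expect cleaner plates and transconjugants in three to five days. Your isolate may differ, so check its gentamicin sensitivity before cloning.

For the next mating, wash the antibiotics out of the donor, mix log-phase cells about 1:1, and mate for 24 to 48 hours at 18°C on TYES with 0.3 mM DAP. Wash again and plate neat, tenfold and hundredfold dilutions alongside a matched mating with plasmid-free donor. Score daily, pick while that control is still blank, then restreak and confirm the plasmid by extraction.

If clean selection gives nothing, try an ermF version such as pCP11, after checking erythromycin sensitivity. Include F. johnsoniae as a positive recipient if you can. Success there alone points to restriction or poor pCP1 replication in your isolate.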